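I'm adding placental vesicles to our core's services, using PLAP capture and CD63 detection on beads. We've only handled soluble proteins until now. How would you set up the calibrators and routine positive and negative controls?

Use one large lot of placental vesicles as your calibrator. The assay needs PLAP and CD63 on the same particle, so soluble recombinant standards won't work.

1. For the calibrator, purify vesicles by size exclusion from term explant medium or placental perfusate. Forskolin-treated BeWo cells are easier if tissue is scarce. Assign arbitrary units, since particle counts include vesicles your assay cannot see.
2. Run seven threefold dilutions plus a blank in duplicate, ideally in vesicle-depleted plasma matched to your sample dilution.
3. For positives, run high and low controls on every plate, made from third-trimester plasma diluted into nonpregnant plasma. Set limits over about 20 runs, aiming for CVs below 20%.
4. For negatives, run pooled nonpregnant plasma and a positive treated with 1% Triton X-100 for 30 minutes, which should lose most of its signal. If it doesn't, try about 20 minutes of cooled sonication without detergent. Don't substitute concentrated Tween-20, which may raise the signal, probably by making fragments that still carry both markers.
5. During validation, check isotype capture beads, dilution parallelism and spike recovery (80 to 120%). Also spike in soluble PLAP, which can compete for the beads.

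Check your usual diluents for Triton or NP-40, which destroy vesicles, although 0.05% Tween-20 is generally fine. Standardize the anticoagulant and spin plasma twice at 2,500 g for 15 minutes before freezing. Store everything in single-use, low-binding tubes at −80°C, and reserve enough calibrator to bridge to the next lot.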